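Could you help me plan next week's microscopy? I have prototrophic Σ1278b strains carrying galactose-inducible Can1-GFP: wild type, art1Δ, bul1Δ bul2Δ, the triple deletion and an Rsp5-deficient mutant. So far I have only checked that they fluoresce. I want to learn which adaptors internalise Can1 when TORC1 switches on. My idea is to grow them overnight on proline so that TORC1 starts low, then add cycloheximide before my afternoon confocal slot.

Change the overnight medium to ammonium. On proline, cycloheximide can internalise Can1 even in your triple deletion, so you would wrongly dismiss all three adaptors. Evidence for that behaviour is limited, and a parallel proline culture would let you check it. You do not need a low starting point, since cycloheximide pushes TORC1 above its ammonium level.

1. Use minimal medium at pH 6.1 with 10 mM ammonium sulfate as sole nitrogen source. Leave out arginine, lysine and histidine, since substrate transport can recruit Art1.
2. Induce with galactose, then add 3% glucose one hour before treatment.
3. Give half of each culture 50 µg/mL cycloheximide for three hours.
4. Draw one ellipse just outside each cell's plasma membrane and another just inside. Divide the ring's mean intensity by the interior's.

Expect treatment to lower this ratio in wild type and art1Δ, but hardly at all in cells lacking Bul1/2 or deficient in Rsp5.

Should proline be essential, make ammonium your stimulus and delete YPT6, because Can1 otherwise largely returns to the surface.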